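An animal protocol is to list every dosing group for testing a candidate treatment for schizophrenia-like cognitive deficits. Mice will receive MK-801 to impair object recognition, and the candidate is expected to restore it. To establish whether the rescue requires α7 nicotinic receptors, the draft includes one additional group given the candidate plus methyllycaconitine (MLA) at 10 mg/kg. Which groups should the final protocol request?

A rescued memory score can arise through available α7 receptors or through other targets. If a blocker occupies a fraction f, then 1 − f remains available. Continued rescue points elsewhere only when that remainder cannot carry the effect.

For 10 mg/kg MLA in mouse brain, f appears to be about 1/6, despite its potency in vitro. That would leave 5/6 available, so continued rescue fits either mechanism. For NS-6740 at 10 mg/kg subcutaneously, f approaches 1, making selection by measured occupancy a workable approach.

The groups follow from this. In MK-801-treated mice, request vehicle, candidate and a known selective α7 agonist, each with and without blocker. Add unimpaired mice with and without blocker to reveal any harm to memory.

Is this sure to work? NS-6740 does abolish BMS-933043's benefit in ordinary 24-hour mouse object recognition, but in this deficit model it is only worth trying, and MLA results vary between laboratories. What you can rely on is the logic of the control. Specify that continued rescue counts against α7 only when the known agonist's rescue is blocked.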